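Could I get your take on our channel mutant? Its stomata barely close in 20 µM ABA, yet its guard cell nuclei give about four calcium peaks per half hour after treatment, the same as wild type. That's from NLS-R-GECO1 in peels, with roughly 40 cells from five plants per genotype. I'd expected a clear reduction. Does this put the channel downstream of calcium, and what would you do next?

Not yet. The channel could be downstream, but my first suspicion is that many of those peaks aren't caused by ABA. Guard cells in peels often fire at about that rate untreated, and even the 20 µM CaCl₂ in an opening buffer can drive nuclear peaks despite 50 mM KCl. Without an untreated comparison, you may be measuring the same background in both genotypes. ABA also increases the calcium sensitivity of the closing machinery, so closure needn't come with extra peaks.

I'd first record 30 minutes before and after ABA in the same cells, with solvent controls and apertures for both genotypes. Compare amplitude, duration and integrated signal as well as counts, using plants as your replicates. If the baseline is busy, open stomata in full buffer, then record a five minute baseline and deliver ABA in buffer with 50 mM KCl and no added CaCl₂. Keep that baseline short, since prolonged calcium withdrawal could weaken responses. Check that solvent controls stay quiet and wild type still closes in that buffer. If wild type shows no calcium change with ABA, this readout can't place your channel.

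The most direct next test is to bypass ABA. Open stomata in low calcium, add 2 to 5 mM CaCl₂, and measure apertures blind after one to two hours. If the mutant closes normally, the channel more likely acts upstream of calcium or in an ABA-specific branch. If it stays open despite a normal calcium rise, that favours a role downstream or in a parallel process needed for closure. Should the rises differ, impose matched transients by alternating high-potassium, calcium-free buffer with low-potassium, calcium-containing buffer. Include slac1 if you have it, as a known downstream defect.

If the mutant fails that test, try high CO₂ to look for a general closing defect, then patch clamp for calcium activation of S-type anion currents. If it passes, move to a cytosolic reporter, since nuclei can miss local signals at the plasma membrane. Either way, confirm the phenotype with a second allele or complementation.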